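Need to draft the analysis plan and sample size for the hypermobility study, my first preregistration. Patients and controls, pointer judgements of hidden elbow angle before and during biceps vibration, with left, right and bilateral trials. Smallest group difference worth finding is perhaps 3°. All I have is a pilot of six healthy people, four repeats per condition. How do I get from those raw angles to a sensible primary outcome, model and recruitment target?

I'd make the primary outcome the vibration-induced shift in pointing error, averaged over left-only and right-only trials, and provisionally recruit 45 per group.

1. Calculate signed error as pointer angle minus actual elbow angle, with extension positive. Subtract each trial's pre-vibration error from its error at a fixed time, say 20 seconds into vibration. Use the same mid-range angle for everyone, rather than one defined from full extension.
2. Keep bilateral trials secondary. Vibrating one arm can reduce the other's illusion, so pooling mixes two effects. Fix the arm spacing too, since the interaction can depend on posture.
3. Fit a mixed model to trial-level shifts, with group, condition (unilateral or bilateral), their interaction, judged side, age and sex, plus participant random intercepts and condition slopes. Name the unilateral group contrast as your single primary test, two-sided at 0.05, and report its 95% confidence interval. Specify regression on participant means as the fallback if it won't converge.
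4. Calculate each pilot participant's mean unilateral shift, then the standard deviation of those six means. For a 3° difference and 90% power, standard deviations of 3°, 4° and 5° require about 23, 39 and 60 per group. At 80% power, they require 17, 29 and 45. My target assumes 4°, 90% power and just over 10% loss.
5. Treat the pilot as a rough guide. With six people, the true standard deviation could be 0.6 to 2.5 times your estimate, and patients may vary more. Preregister a blinded variance check halfway through, with a maximum sample size.
6. List baseline absolute error, baseline variability and the group-by-condition interaction as secondary outcomes, with Holm correction. Hypermobility may affect precision without changing the mean shift.
7. Exclude only for predefined faults such as strap slippage or arm movement. Keep people who feel no illusion, since that could be the group difference.

Before registering, run the whole script on simulated data to expose any decisions you've left open.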